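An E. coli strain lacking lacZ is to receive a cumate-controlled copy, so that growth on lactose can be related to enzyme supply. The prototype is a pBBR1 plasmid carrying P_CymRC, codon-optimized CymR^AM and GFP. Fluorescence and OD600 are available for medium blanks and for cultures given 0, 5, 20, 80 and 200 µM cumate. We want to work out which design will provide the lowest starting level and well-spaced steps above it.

Each reading combines medium background with a contribution from cells, so expression at dose c is E(c) = (fluorescence − blank fluorescence)/(OD600 − blank OD600).

Write this approximately as E(c) = A + M × p(c), where A is cellular autofluorescence, M is unrepressed output and p is the fraction of time the promoter escapes repression. At saturation, p approaches one, so choosing the brightest circuit reveals little about repression. Leak is M × p(0), while titratability depends on how gradually p rises.

Both depend on the repressor. On pBBR1, the S110G and A171V substitutions in CymR^AM raise the baseline and squeeze the response into lower doses, by an unsettled mechanism. It follows that we should restore Ser110 and Ala171 together. We retain P_CymRC and the codon-optimized gene, because this hybrid tends to leak less than even the canonical circuit.

The equation cannot guarantee that ranking, and the evidence is narrow, so repeat the titration with the hybrid and both parents on pBBR1, comparing baseline, plateau and graded width.

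Finally, A can mask a small M × p(0). Check uninduced LacZ by western blot, then by activity against the enzyme-free strain.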